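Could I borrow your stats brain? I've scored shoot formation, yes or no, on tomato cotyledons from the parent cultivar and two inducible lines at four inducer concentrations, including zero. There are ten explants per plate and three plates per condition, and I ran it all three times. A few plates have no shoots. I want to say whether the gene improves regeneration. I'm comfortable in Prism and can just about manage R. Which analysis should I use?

Use a binomial mixed model, and compare each line with the parent at every dose, including zero. This is logistic regression allowing for explants on the same plate being alike. It's worth using R, as Prism doesn't fit that model. Keep the plates with no shoots, since they are real results.

1. Make one row per plate, with genotype, dose, run, a unique plate ID, and the numbers of explants with and without shoots (yes and no). Make the first four factors, with the parent and zero dose as the first levels.

2. Plot the proportion regenerating against dose for each genotype, showing every plate and coloring by run.

3. Load lme4 and fit `m <- glmer(cbind(yes, no) ~ genotype * dose + run + (1|plate), family = binomial, data = d)`. Run is a fixed block because three runs are too few to estimate a variance well. If treatment effects vary between runs, add `(1|run:genotype:dose)` so you don't overstate your certainty.

4. With emmeans loaded, use `summary(contrast(emmeans(m, ~ genotype | dose), "trt.vs.ctrl"), by = NULL, adjust = "holm")`. This gives eight comparisons with the identically treated parent, which controls for the chemical's own effect. Inducible lines can leak enough to improve regeneration without inducer. Testing only induced versus uninduced, or the genotype-by-dose interaction, would miss that gain, so use those as secondary tests of what induction adds.

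5. Report the estimated percentages and 95% confidence intervals from `emmeans(m, ~ genotype * dose, type = "response")`. A difference at zero suggests leaky expression or a line effect, so check whether both lines show it, and measure the transcript by RT-qPCR in parent, uninduced and induced explants.

If an entire condition has no shoots across all runs, you may get enormous standard errors. In that case, use bglmer from the blme package with weak priors on the fixed effects.

Should R defeat you, average the three plates within each run and use two-way ANOVA in Prism, matching both factors by run, with Dunnett's comparisons against the parent at each dose. That is reasonable when most percentages are well away from 0 and 100.

Your claim is strongest if both lines beat the parent where the transgene is expressed, consistently across runs. The highest dose need not be the best.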